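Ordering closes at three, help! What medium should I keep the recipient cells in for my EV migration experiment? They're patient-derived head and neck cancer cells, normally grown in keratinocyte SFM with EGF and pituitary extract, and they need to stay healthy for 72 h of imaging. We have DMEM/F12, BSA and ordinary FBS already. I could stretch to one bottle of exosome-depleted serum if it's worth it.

Keep them in keratinocyte SFM with reduced supplements, and skip the exosome-depleted serum. Serum and the higher calcium in DMEM/F12 can make these cells differentiate and change how they move. Today, just order more SFM with supplements if you're low.

I'd start with basal SFM, 0.1% BSA, no pituitary extract and a tenth of your usual EGF. The extract can contribute its own particles, and full EGF may mask an EV effect.

Before using any EVs, run a 72 h trial against complete medium:

- If they stay healthy and migrate more slowly, use that recipe.
- If they round up or detach, restore 10 to 25% of the usual extract, ideally diluted in medium and spun overnight at 100,000 g.
- If they move as fast as in complete medium, drop the EGF entirely.

For the experiment, switch medium the night before, then refresh medium and EVs daily, treating the vehicle wells identically. Keep complete medium as your positive control, and count cells in parallel wells, because proliferation contributes over 72 h. Fill the outer wells with PBS to limit evaporation.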